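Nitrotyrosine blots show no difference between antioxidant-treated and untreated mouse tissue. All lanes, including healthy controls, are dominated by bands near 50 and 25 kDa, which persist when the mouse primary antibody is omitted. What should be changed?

Change the detection so that it no longer sees mouse IgG. Those bands are almost certainly endogenous heavy and light chains picked up by your anti-mouse secondary, so these blots can't yet tell you whether the antioxidant worked.

I'd switch to a rabbit anti-nitrotyrosine primary with an anti-rabbit secondary cross-adsorbed against mouse IgG. A directly HRP-conjugated primary also solves it. To keep your current antibody, use a secondary that prefers native IgG, such as TrueBlot, and fully reduce and denature the samples. A light-chain-specific secondary would still leave the 25 kDa band, and extra blocking won't help.

Before rerunning everything, test a few lysates on a fresh membrane. Include a no-primary strip, which should now be blank, and nitrated BSA as a positive control. Treat a duplicate strip with fresh sodium dithionite before probing, which converts nitrotyrosine to aminotyrosine and should remove real signal. Then quantify whole lanes against a total protein stain, expecting to need a longer exposure than before.

Your existing lysates should be fine for this. At future harvests, perfusing with PBS will reduce the IgG contributed by blood. If the cleaned-up signal is too faint to quantify, try protein carbonyls or 4-HNE adducts for general oxidative damage, or LC-MS/MS if you need nitration specifically.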